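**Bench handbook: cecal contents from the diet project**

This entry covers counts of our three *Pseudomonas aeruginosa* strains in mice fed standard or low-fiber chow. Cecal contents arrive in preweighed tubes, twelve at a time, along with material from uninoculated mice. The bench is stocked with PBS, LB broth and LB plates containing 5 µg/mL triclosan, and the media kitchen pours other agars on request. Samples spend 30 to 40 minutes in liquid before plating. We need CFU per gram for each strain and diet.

1. **Order Vogel–Bonner minimal (VBM) agar without triclosan for anything handled in PBS.** This is the step that matters most. Half an hour in PBS can prevent viable *P. aeruginosa* from forming colonies on our LB-triclosan plates. Some strains may escape while others read severalfold low or worse. VBM avoids this by selecting on metabolism.
2. **If you must use triclosan plates, put the PBS away.** Wash, homogenize and dilute entirely in LB broth. Keep tubes cool and move quickly, because cells can multiply in broth. This works for pure cultures, but validate it on spiked cecal material first.
3. **Measure recovery for all three strains.** Take three independent cultures of each through both PBS and LB at our actual timing and temperature. Plate on plain LB and the selective agar, and adopt a combination whose selective-to-plain ratio is near one. We check because the supporting evidence is from a single laboratory, and plating straight from broth would hide the loss.
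4. **Plate the uninoculated material.** Resident organisms that grow on the chosen agar would inflate the counts.
5. **Weigh each sample and homogenize it in 1 mL.** Transfer 20 µL into 180 µL for each serial dilution. Plate several dilutions so that they can be checked against one another.
6. **Look for roughly tenfold drops.** The triclosan loss seems to depend on density, so a lawn can sit beside an almost bare plate. If that happens, repeat on VBM. Do not apply a correction factor, since recovery may differ from plate to plate.
7. **Convert to CFU/g.** Multiply colonies by the dilution factor and homogenate mL, then divide by the product of plated mL and sample grams. This puts samples of different weights on one scale.
8. **Record the liquid, holding time and agar.** The cause is unknown, so any change, even to saline, means repeating step 3.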